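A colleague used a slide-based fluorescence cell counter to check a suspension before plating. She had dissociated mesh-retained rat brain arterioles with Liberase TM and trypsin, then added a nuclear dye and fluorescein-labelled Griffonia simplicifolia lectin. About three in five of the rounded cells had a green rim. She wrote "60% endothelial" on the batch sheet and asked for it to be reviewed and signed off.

Such counts arise when digestion releases both the muscular wall and the lining of arterioles, and the instrument scores whichever cells bind the lectin. In this rat preparation, those are probably smooth muscle cells, with CD31-positive endothelium among the dark ones. Her entry follows the mouse brain convention, and it may describe the wrong population while roughly doubling the true endothelial share.

The sheet should read "Lectin-positive cells, presumptive vascular smooth muscle: 60%". Because this pattern has modest support and is not seen consistently across labs, she should image an aliquot carrying both the lectin and anti-CD31-PE, using channels that separate the dyes. The signals should appear on different cells. If they often coincide, green rims alone cannot establish identity.

For final numbers, she should add anti-CD11b and a viability stain, moving to a flow cytometer if channels run short. Smooth muscle percentage is 100 times the lectin-positive, CD31-negative, CD11b-negative count over all live single cells. Endothelium is counted by CD31. Enrichment of Acta2 and Myh11 in isolated lectin-positive cells would confirm the assignment.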